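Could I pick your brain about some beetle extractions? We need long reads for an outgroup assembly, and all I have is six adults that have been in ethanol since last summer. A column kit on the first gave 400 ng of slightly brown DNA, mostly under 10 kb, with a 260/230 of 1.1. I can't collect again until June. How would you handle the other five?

I'd stop using columns and aim for PacBio HiFi from one beetle, expecting to need an amplified library. Storage has probably fragmented the DNA, with the column adding some shearing. The colour and low 260/230 suggest cuticle pigment and perhaps guanidine carryover.

Move all five into fresh absolute ethanol at -20 °C, and try just one. Dissect out the thoracic muscle, avoiding gut and cuticle, and keep the remains as a voucher. Blot off the ethanol, rinse briefly in Tris-EDTA buffer, crush gently and digest with proteinase K for two to three hours at 50 to 55 °C. Use MagAttract HMW or Nanobind with RNase and wide-bore tips. If the colour persists, switch to CTAB and chloroform.

Check it by Qubit, NanoDrop and Femto Pulse or TapeStation. A few hundred nanograms mostly above 15 kb, with 260/230 near 2, should suit an unamplified low-input library. If it's short again, storage is the culprit, so remove the smallest fragments and ask your facility about Ampli-Fi, which needs only nanograms and works with fragments around 7 to 10 kb. Your first extract might even qualify after bead cleanup.

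Don't pool beetles, since extra haplotypes complicate assembly. A somewhat fragmented genome is usually adequate for an outgroup, so hold four in reserve and flash-freeze fresh ones in June if you need Hi-C.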